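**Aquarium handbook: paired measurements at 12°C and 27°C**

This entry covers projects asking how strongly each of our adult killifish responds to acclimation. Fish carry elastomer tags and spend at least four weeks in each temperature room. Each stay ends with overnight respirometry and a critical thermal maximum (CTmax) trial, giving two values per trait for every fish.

A cold CTmax taken a month after warm testing can read about 1°C high, with metabolism reading low.

1. Use the cold room first, because earlier cold does not appear to shift warm readings. Counterbalancing only halves the one-sided error.
2. If both orders are required, allow six to eight cold weeks after warmth, since four may be insufficient.
3. Compare orders separately in each room, because pooling dilutes a cold-only gap. Rank fish within orders.
4. Keep constant-temperature controls and check matched spares for a plateau, because these precautions remain untested.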